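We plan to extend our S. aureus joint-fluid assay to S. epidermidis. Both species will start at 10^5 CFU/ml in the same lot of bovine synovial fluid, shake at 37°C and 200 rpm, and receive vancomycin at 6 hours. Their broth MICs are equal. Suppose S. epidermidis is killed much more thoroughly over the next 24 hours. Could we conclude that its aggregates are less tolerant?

Your design matches the two cultures by age. Organisms develop at their own rates, so equal ages can mean unequal stages, and a difference of stage can pass for a difference between species.

The 6-hour mark comes from S. aureus, which can form 5–30 µm aggregates by then and visible clumps by about 9 hours, although even that varies among labs. Other species may make smaller aggregates or none. I don't know what your S. epidermidis will do, but if it lags, you could be killing loose cells and tiny clusters while concluding that its aggregates are easy to treat. For now, the result would show only greater killing on this schedule.

To compare aggregates, dose each species when it reaches the size you want to model. Take that target from patient aspirates if you can, or use 5–30 µm provisionally. Pilot both isolates in the final vessel, with SYTO 9 confocal imaging before, at and after 6 hours, and accept different dosing times if that is what matching sizes requires. Count dispersed wells at dosing, since loads may differ too. Infected joints can also contain visible clumps, so repeat at that stage, if both isolates reach it, before making a general claim about tolerance.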